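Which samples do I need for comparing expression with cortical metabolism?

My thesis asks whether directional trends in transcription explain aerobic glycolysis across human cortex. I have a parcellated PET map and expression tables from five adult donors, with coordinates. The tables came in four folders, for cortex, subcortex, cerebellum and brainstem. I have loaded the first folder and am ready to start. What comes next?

Load the other three as well. They look likely to overwhelm the cortical signal, but their contrasts can identify spatial axes that cortex alone defines poorly.

Normalize the folders together, then run partial least squares with expression predicting standardized (|x|, y, z). Cross-validate the component count, expecting around three. Restrict to cortex only when mapping the resulting scores onto your parcels, then regress glycolysis on them jointly.

This can explain glycolysis better, though the gain is not widely replicated. Check by bootstrapping the R² difference against a fit to your first folder.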